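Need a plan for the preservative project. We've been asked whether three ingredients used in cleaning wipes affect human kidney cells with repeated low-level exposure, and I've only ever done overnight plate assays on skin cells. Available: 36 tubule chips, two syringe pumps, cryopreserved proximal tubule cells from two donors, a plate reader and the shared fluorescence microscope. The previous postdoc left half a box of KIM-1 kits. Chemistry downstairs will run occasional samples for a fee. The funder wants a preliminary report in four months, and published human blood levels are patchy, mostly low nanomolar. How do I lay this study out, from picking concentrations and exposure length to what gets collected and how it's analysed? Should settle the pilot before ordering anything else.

Find concentrations in plates, pilot on eight chips, then use the other 28 for a 14-day exposure. Make cell death in the chips your main endpoint. KIM-1 must be expressed and shed, and benzalkonium chloride, common in wipes, may kill cells without raising it, even when polymyxin B does. With two donors, this supports a preliminary hazard report, but cannot establish a safe level.

Month one is for plates and the pilot. Dose both donors' confluent cells for seven days, from 1 nM to 100 µM in tenfold steps, renewing every two days and measuring ATP. Concentrations harmless in plates may still injure chips. Solvent stays constant, at no more than 0.1% DMSO. Each donor also gets two vehicle chips and two with polymyxin B, starting at 50 µM, after a week's maturation. At 0.5 µL/min, each yields 720 µL daily. Proceed if vehicle chips last 14 days and polymyxin clearly increases death.

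First, check kit expiry and whether the pumps take multi-syringe racks, since each main run needs 14 lines. Chemistry should measure each ingredient before and after the tubing and a cell-free chip, ahead of seeding it, because preservatives, especially quaternary ammonium compounds, can stick to plastics. If losses exceed about 20%, precondition or change the tubing and report measured concentrations.

Months two and three cover one run per donor, with three chips per ingredient, three vehicle and two positive controls, randomised across pumps. Use one concentration, about 100 times the best blood estimate (1 µM if that is 10 nM), lowered if it kills cells in plates. A negative then gives some margin, while a positive needs follow-up at blood levels. If pumps are limiting or pilot chips vary widely, take only the most potent ingredient onto chips.

Collect effluent daily, record volumes and freeze aliquots at minus 80°C for KIM-1 at baseline and days 3, 7 and 14. Measure LDH fresh. Finish by perfusing 2 µM calcein AM, 4 µM ethidium homodimer-1 and 50 µM Hoechst 33342 at 5 µL/min for 20 minutes, then incubate for 10 minutes at 37°C. Count nuclei and dead cells blind in at least three random regions per tubule, then stain ZO-1 in far red. Send inlet medium, effluent and one chip's lysate per ingredient, instead of its ZO-1 stain, for LC-MS/MS of parent and metabolites. Order the dyes now, and let the pilot determine kit orders.

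Month four is for analysis, comparing viability, nuclear counts and baseline-adjusted KIM-1 output with vehicle, separately by donor, with chips as replicates. Percent viability is 100 × (nuclei − dead cells) / nuclei. Increased death is injury even with flat KIM-1. Also flag a KIM-1 doubling in both donors supported by LDH or imaging. Report no detectable injury only when all readouts are negative and exposure is confirmed.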